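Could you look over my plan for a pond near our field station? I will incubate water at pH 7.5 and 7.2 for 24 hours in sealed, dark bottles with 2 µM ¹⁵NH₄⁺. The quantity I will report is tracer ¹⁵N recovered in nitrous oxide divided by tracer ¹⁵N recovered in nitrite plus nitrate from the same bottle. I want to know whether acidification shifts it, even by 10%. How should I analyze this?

You can compare the ratios directly.

A pH experiment like yours needs more care when the result is an oxidation rate calculated from ammonium's starting label fraction. Unlabeled ammonium released during incubation dilutes the tracer, and a treatment with more dilution has its rate biased lower. Your result, however, divides one tracer recovery by another within a bottle. Both products draw their tracer from the same ammonium pool, and the starting fraction never enters the calculation.

1. Measure the amount and isotopic composition of nitrous oxide, and of nitrite plus nitrate, at time zero and at 24 hours.
2. Calculate the gain in excess ¹⁵N in each. Include both dissolved and headspace nitrous oxide, and count two tracer atoms for each doubly labeled molecule.
3. Divide the nitrous oxide gain by the nitrite plus nitrate gain, bottle by bottle.
4. Compare treatments, using bottles as replicates.

Run the incubation as designed, and report the change in the recovery ratio with its confidence interval.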